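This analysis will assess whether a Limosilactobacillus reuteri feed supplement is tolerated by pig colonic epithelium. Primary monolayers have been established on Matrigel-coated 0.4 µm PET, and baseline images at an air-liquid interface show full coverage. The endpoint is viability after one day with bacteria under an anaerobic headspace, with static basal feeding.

A quick reading could blame the supplement for cell loss that depends on the membrane, which can support colonic sheets in air yet fail during anaerobic coculture. We will therefore base the primary analysis on 8 µm PET bearing a chemically anchored, dried collagen I film, about 5 µm thick, beneath Matrigel. The film is required because large pores alone prevent confluence.

Transfer to pig cells is unverified, so each animal's cells will first undergo the complete exposure on both supports, with and without bacteria. Whole-membrane coverage will accompany viability, since staining misses detached cells.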